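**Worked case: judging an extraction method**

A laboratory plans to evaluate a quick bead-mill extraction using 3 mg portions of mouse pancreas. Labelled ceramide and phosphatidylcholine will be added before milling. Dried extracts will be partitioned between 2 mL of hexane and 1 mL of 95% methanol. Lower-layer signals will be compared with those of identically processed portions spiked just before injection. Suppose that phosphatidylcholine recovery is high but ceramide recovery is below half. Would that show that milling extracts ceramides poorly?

Ion suppression is the customary suspect, but the reference spikes sit in the same final matrix and suffer it equally.

More important is that a fraction is thrown away between the step being judged and the measurement. Anything that collects in such a fraction vanishes from the account, and an earlier step may take the blame. Receptor-coated particles of the protein BAFF, for example, precipitate on ice for unknown reasons. Someone keeping only the supernatant finds almost no complex, although plenty has formed.

Here the unexamined fraction is hexane. Ceramide entering it would count as unextracted, and a sound milling method might be rejected.

The partition is sufficient to explain the result. Ceramides as a class are unusually sensitive to water in the methanol, with no evident dependence on chain length. Relative to anhydrous solvent, their signal falls by over half at 5% water and about a quarter at 2%. The laboratory should switch to 2%, which still removes most triglycerides and cholesteryl esters and retains phospholipids and hexosylceramides. Because some loss remains, it should also spike a third set just before partitioning, and judge the extraction against that set.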